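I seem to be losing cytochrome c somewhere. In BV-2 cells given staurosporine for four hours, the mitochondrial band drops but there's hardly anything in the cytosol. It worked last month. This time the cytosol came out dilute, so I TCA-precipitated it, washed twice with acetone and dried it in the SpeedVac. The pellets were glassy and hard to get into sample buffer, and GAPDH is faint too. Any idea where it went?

It's most likely still in the TCA pellet. Overdried pellets become glassy and barely dissolve, and the faint GAPDH points to a general loss of cytosolic protein. The drop in the mitochondrial band suggests the staurosporine worked.

These are the possibilities, in the order I'd check them.

1. The pellet never dissolved. If you still have the tubes, add 2x SDS sample buffer, sonicate in a bath and shake at 70 °C for 10 to 15 minutes. If the dye turns yellow, add 1 M Tris base a microlitre at a time until it's blue. For stubborn pellets, try 8 M urea with 2% SDS at room temperature. Recovery of both bands would settle it, though I wouldn't quantify from rescued samples.

2. The protein precipitated poorly or was lost in the washes, which happens easily with dilute samples. Next time add 0.02% sodium deoxycholate as a carrier, then 10% TCA for at least 30 minutes on ice. Spin at top speed for 15 minutes at 4 °C, wash with cold acetone and air-dry for only about five minutes.

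3. The cells weren't opened efficiently, which could also explain the dilute cytosol. Blot the remaining cell or debris pellet for GAPDH. If most of it is there, use fresh digitonin or more homogenisation, and check that about 90% of cells take up trypan blue.

For the repeat, I'd skip precipitation altogether. Extract about two million cells in 50 to 100 µL, including any floaters, since BV-2 cells detach readily with staurosporine. Aim for at least 1 mg/mL so you can load it directly. If it's still dilute, use a 3 kDa centrifugal concentrator, as cytochrome c is only 12 kDa.

Run some of last month's cytosol alongside if you have any, and stain the membrane with Ponceau. A pale new lane beside a normal old one confirms that the loss happened before the gel.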